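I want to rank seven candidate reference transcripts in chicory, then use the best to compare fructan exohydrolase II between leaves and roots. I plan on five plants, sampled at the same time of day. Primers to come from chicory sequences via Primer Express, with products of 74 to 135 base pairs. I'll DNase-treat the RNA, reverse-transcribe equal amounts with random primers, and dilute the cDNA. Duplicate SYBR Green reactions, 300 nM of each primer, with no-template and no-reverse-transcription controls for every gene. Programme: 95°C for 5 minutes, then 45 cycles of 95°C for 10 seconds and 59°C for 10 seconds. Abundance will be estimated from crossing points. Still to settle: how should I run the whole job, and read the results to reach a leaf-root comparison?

My first thought is about what the fluorescence represents. SYBR Green would count primer dimers or off-target products, and 45 cycles gives them time to appear. To distort the comparison, though, they would have to contribute near the sample's crossing point. A control signal ten cycles later represents roughly 0.1% as much product. With short, chicory-specific amplicons, moderate primer concentrations and controls for every gene, I expect little trouble. A final melt curve and one gel check per primer pair would cover products that only form with cDNA present.

I also wonder about ten seconds at 59°C without a separate extension. That is brief, but generally adequate for 74 to 135 base pairs with a fast-cycling mix, and a dilution series would expose poor amplification.

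The choice of reference matters more directly, because a twofold tissue difference in it becomes a twofold error in the answer. Screening seven candidates addresses that, provided I rank them across leaves and roots together.

So I would go ahead, taking both tissues from each plant, freezing them promptly, checking RNA integrity and reverse-transcribing all ten samples together. I would measure each assay's efficiency on serially diluted pooled cDNA, aiming for about 90 to 110%, and keep all samples for a gene on one plate. After checking controls and melts, I would average duplicates and convert crossing points to efficiency-corrected quantities. I would rank the candidates with geNorm and with NormFinder, using tissue as the group, then divide the exohydrolase quantity by the geometric mean of the best two or three. Finally, I would calculate each plant's log2 root-to-leaf ratio, take the mean plus or minus 2.776 standard errors, and back-transform. That gives the fold difference and its 95% interval, with values above one meaning higher relative expression in roots.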